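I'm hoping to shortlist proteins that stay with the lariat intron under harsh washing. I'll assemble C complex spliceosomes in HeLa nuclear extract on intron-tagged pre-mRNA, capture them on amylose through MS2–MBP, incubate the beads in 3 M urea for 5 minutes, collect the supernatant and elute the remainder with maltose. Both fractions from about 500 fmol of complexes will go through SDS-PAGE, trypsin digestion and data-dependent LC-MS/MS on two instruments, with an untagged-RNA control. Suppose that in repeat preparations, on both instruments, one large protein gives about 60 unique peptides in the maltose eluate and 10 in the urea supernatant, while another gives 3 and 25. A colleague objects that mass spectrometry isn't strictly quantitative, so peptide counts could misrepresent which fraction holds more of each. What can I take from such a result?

Peptide counts depend on protein length, ionisation and sampling, but you are comparing each protein with itself, so length and peptide chemistry largely cancel. Differences in sample complexity and random sampling can shift counts modestly, but are very unlikely to reverse sixfold and eightfold differences that recur across preparations and instruments. Unique counts also saturate as abundance rises, which tends to understate differences. Your colleague's objection therefore only stops you from converting these counts into exact percentages.

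Provided that both are scarce in the untagged control, the first protein mostly stays with the bead-bound intron material and belongs on your shortlist, while the second is mostly released by urea.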